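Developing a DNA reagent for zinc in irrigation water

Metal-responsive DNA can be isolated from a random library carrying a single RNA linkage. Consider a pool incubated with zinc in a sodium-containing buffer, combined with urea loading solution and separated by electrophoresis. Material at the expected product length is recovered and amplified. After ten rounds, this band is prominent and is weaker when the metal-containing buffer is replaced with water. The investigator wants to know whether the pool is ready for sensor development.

It is tempting to take a growing, metal-dependent band as proof of catalysis. The gel, however, rewards every molecule that reaches the excised position. Given cations from the reaction, some guanine-rich strands form compact structures, probably quadruplexes, even in 7 M urea. They run ahead of other full-length strands and can take over the pool without ever cleaving. Their band also grows over rounds and depends on metal ions.

The workup must therefore deliver unfolded DNA to the gel. First, quench with EDTA in twofold excess over all divalent metals, which also limits RNA hydrolysis on heating. Second, precipitate with ethanol and wash with 70% ethanol, since sodium escapes chelation and can support folding alone. Third, dissolve the pellet in loading buffer containing 7 M urea and EDTA, with no added salt. Potassium, ammonium and lithium are not safe substitutes. Finally, with the gel ready, heat at 90 °C for five minutes and load immediately.

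The timing deserves particular care. In a salty sample, a third or more of a susceptible strand can refold within minutes of cooling. A warm gel may not be hot enough to melt it again.

Before calling the pool active, establish that the backbone breaks. Place different labels on either side of the RNA linkage: cleavage yields two separately labelled fragments, while folding leaves both labels in one fast band. Elute that band, heat it without salt and rerun it at once beside markers, where intact DNA will return to full length. Also put an all-DNA version through the original workup, since any fast band it gives cannot come from RNA cleavage.

If folded strands dominate, return to an early pool and use the corrected procedure. Conserved guanine runs are only a warning, because true catalysts can contain them. The evidence for this artifact is narrow, leaving its frequency, the separate benefits of chelation and precipitation, and the effect of formamide unsettled. These direct checks should decide each case.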